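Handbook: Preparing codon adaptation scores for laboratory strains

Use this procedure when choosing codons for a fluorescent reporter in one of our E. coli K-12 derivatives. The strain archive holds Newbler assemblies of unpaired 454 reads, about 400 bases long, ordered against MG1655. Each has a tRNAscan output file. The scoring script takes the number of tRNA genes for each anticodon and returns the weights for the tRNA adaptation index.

1. Expect only about 46 of the 86 reference tRNAs in a sound draft. Entering these counts directly would distort the weights, because the missing genes are almost certainly still in the cells.
2. Scan MG1655 with the same predictor settings, so that the two lists are comparable.
3. Flag every tRNA in an rRNA operon or in a repetitive tandem array about a read long or longer. Such repeats break contigs and tend to drop out entirely, without leaving one copy of each gene. An anticodon can therefore appear to be absent.
4. Align the draft to MG1655 to confirm that the absences lie at those breaks. Investigate isolated genes missing from unique sequence, since these could be real changes.
5. Use reference copy numbers at the flagged loci, and record them as assumed. Do not double all counts, because the losses are uneven across anticodons.
6. If the actual copy numbers are essential, obtain reads spanning the repeats. Deeper sequencing of the same kind will not restore them.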